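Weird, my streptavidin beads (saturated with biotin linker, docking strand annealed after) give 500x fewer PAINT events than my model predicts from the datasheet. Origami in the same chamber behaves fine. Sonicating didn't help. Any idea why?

Most likely the datasheet number is the wrong input for your model. Beads prepared this way can have only hundreds of accessible sites per 1 µm bead, which would explain your whole gap. Crowding may be why, though that is uncertain, and more linker or sonication is unlikely to help.

Look at the raw movie beside beads with a noncomplementary strand. Clean blinks above that control point to the first cause below, a steady glow to the second, and no difference to the third.

1. The model assumes too many sites. Measure them, since bulk assays also count strands that imagers can't reach. Use HILO with an astigmatic lens, as TIRF lights only the bottom. Aim for about one event per site, n = k_on × c × t, which is 0.9 at 500 pM for 30 minutes with k_on = 10⁶ M⁻¹ s⁻¹. Merge consecutive localizations into events and count them per bead. Sites are roughly events divided by n, or better, invert a kinetic simulation. Check that halving the movie preserves the count. It depends on the assumed origami on-rate, so use that same rate in your model.
2. Overlapping events are hiding the true rate. Dilute the imager in tenfold steps until you see separate blinks. Mix the linker with an unrelated biotinylated oligo only if the beads really are too dense.
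3. The docking strand never attached or has come off. Hot annealing can release biotinylated DNA, and low-salt washes can melt short duplexes. Anneal the two strands in solution first, cool them, then bind for 30 minutes at room temperature in 0.5 to 1 M NaCl and wash in salty buffer. Use at least 20 base pairs, and check that the imager site stays single-stranded.

For dark beads, stain one aliquot with a dye-labelled, stably binding complement to the docking strand, and a linker-only aliquot with one to the linker. Signal from the linker alone suggests annealing failed, while no signal from either suggests the biotin coupling failed.

If it remains unclear, use a directly biotinylated docking strand, which removes the annealing step.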